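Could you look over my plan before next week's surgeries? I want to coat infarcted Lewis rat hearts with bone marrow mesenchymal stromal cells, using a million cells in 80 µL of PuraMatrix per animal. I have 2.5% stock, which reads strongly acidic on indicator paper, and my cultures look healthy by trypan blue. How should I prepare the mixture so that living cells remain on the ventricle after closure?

The usual instinct is to neutralize with NaOH first, but that clumps the peptide and increases cell death. Sonicating the clumps restores viability, yet that material leaves the heart within an hour, despite sticking to slides.

Skip the base. Bring 26 µL of sonicated stock to 40 µL with concentrated sucrose, giving about 10% sucrose. Once the heart is exposed, mix with your cells in 40 µL of Hanks' balanced salt solution and apply dropwise. This gives 0.8% peptide at pH 4–5, which these cells tolerate for an hour. Confirm labeled-cell retention an hour after closure.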